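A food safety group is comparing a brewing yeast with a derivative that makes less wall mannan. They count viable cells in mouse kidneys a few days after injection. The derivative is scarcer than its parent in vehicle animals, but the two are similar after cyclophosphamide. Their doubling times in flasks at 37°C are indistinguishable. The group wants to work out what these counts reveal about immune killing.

A count reflects growth minus removal. In a simple model with equal inocula, let g(T) be net intrinsic growth rate averaged over the animal's temperature cycle, k the immune killing rate, and t the elapsed time. Then:

log10 burden = log10 inoculum + [g(T) − k]t / 2.303

Define the deficit D as mean log10 parent burden minus mean log10 mutant burden. Subtraction gives:

D = [Δg(T) + Δk]t / 2.303

Here Δg is the parent's growth advantage and Δk is the extra killing suffered by the mutant. The flasks show only that Δg is near zero at 37°C. Mice cycle from roughly 36.5°C to nearly 38°C, where it could be large. Cyclophosphamide can reduce Δk by suppressing immunity, but can also reduce Δg by cooling mice about 1°C. Either shrinks D, so a strain-by-treatment interaction cannot identify the cause. The terms must be examined separately.

1. Map growth. Test parent, mutant and complemented strains at their usual culture temperature and at 36, 37, 38 and 39°C, using liquid curves and agar spots. Verify filled central and outer wells to ±0.2°C with a calibrated probe.
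2. Divide mutant by parent growth rate in at least three independent runs. Resolve any decline in half degrees and check that complementation removes it.
3. Measure T in both groups, during light and dark phases, before and throughout the experiment. A worse ratio at vehicle temperatures signals confounding. Constant relative growth and viability make cooling an unlikely explanation.
4. Hold T fixed and recalculate D. Either warm treated mice to control temperatures or use a targeted depletion verified to work without changing temperature. Rescue abolished by warming implicates Δg. Rescue at matched temperatures implicates Δk or another drug effect.

Experimental support for the thermal route is narrow and indirect, and both terms may contribute, so measure them in this yeast.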